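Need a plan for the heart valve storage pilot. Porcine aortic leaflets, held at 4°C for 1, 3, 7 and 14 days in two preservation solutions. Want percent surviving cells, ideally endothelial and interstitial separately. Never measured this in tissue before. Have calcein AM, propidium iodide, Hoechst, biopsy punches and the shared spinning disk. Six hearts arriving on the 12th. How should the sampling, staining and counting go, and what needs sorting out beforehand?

I'd stain fresh punches with all three dyes and image them flat, separating the cells by position. Endothelium is the cobblestone surface layer, and interstitial cells lie beneath it.

Six hearts give 18 leaflets. From each heart, assign one to each solution and one to day 0 and controls, rotating which cusp goes where. Cut each stored leaflet into four radial strips in separate tubes, randomised to time points. At harvest, take a 3 mm punch from the belly region of the strip. This gives six paired replicates per time. If storage must mimic intact leaflets, punch each whole leaflet successively instead, accepting the repeated handling.

Rinse, then stain in serum-free medium for 45 minutes at 37°C, starting with 4 µM calcein AM, 5 µg/mL propidium iodide and 10 µg/mL Hoechst. Keep rewarming time identical, because much cold injury appears then. Mount in a glass-bottomed dish under a coverslip with a spacer, noting which side is aortic.

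At 20x, take three stacks per face in 2 to 3 µm steps, at least 300 µm from cut edges. Expect only 50 to 100 µm of useful depth. Count at least 200 cells per population, scoring any red nucleus as dead, and divide live cells by total nuclei. Also report live endothelial cells per mm², since dead ones detach and a nearly bare surface can still score 95%.

Before the 12th, practise on one fresh heart, using both fresh and ethanol-killed punches to set thresholds and confirm dye penetration from each face. Calcein can miss live cells in dense collagen, which a killed punch won't reveal. If fresh interstitium shows many nuclei with neither green nor red, try 1 mg/mL Collagenase P for one hour at 37°C before staining. That is an intervertebral disc recipe, so leaflets may need less, and endothelium must be counted on a separate, undigested punch.

If the interstitium still stains poorly, or you need its full thickness, incubate punches in 0.5 mg/mL MTT for three hours at 37°C, then cryosection and counterstain the nuclei, scoring cells with purple formazan as live.

Book the microscope for the 12th, 13th, 15th, 19th and 26th, add the same antibiotics to both solutions, and check that the fridge never freezes. Handle leaflets only by their edges and keep them wet, as endothelium wipes off very easily.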